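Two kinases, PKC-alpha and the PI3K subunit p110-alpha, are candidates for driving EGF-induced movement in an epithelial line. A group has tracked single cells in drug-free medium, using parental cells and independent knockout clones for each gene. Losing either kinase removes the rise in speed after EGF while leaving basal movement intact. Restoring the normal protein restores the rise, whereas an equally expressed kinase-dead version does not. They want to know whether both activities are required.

Start from what produces the measurement. Define the response as R = mean speed with EGF − mean speed without EGF. Any perturbation can lower R by two routes: through its intended kinase, or through something else that it disturbs. A fall in R identifies the kinase only when the second route is excluded.

With small molecules, two perturbations can share that second route. Go6983 and LY294002 both reportedly affect L-type calcium channels, so one channel effect can pass for two kinase requirements, however good the replication, viability and blots. Such data call for unrelated inhibitors, activators and direct channel blockers.

Here the cells received no inhibitor, so there is no shared drug target to consider. Independent clones and rescue account for stray edits and clonal differences. The failed kinase-dead rescue then ties the response to catalytic activity.

The usual comparison therefore applies. Calculate R for every line in each independent experiment, divide by the parental R, and report the ratios with confidence intervals. Draw both kinases as required for this response, leaving their order open.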